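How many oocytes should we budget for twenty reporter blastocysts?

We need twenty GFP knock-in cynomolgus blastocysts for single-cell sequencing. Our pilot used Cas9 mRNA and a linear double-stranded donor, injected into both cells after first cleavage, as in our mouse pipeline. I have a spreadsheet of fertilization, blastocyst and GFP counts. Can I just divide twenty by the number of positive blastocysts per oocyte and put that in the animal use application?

Change your injection stage before fixing that number, or you will probably request too many animals. Unlike mouse embryos, cynomolgus embryos take knock-ins best as zygotes, much less well at two cells and worst at four. Inject when two pronuclei appear. For a further gain, knock down POLQ by including CasRx mRNA at 100 ng/µl with three or four guides at 50 ng/µl each. Support for this ranking is limited, so run zygotes beside your present schedule, then divide twenty by the better group's positive blastocysts per oocyte.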